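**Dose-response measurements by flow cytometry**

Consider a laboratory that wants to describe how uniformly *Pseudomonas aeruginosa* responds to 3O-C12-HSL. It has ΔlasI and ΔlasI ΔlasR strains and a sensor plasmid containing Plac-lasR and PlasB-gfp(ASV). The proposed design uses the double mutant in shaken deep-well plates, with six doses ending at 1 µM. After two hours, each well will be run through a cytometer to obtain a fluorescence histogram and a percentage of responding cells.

Each cytometer event records the GFP that a cell has made through LasR activation, less what degradation and division have removed. A histogram thus reflects receptor supply and elapsed time as well as dose.

**Establish the receptor first.** Plac-lasR can produce no detectable LasR activity in this organism, even without LacI. The double mutant would then appear unresponsive at every dose. Choose the ΔlasI strain, which retains chromosomal lasR. The evidence for this failure is narrow and other labs report working lac promoters, so test both plasmid-bearing hosts with solvent and 1 µM signal for about six hours. If only ΔlasI responds, regard the chromosome as the receptor source. Should a lasR deletion be essential, express lasR from a promoter validated in that host and retest. A fluorescent wild type cannot substitute for this comparison.

**Determine the sampling time.** Wash induced cells into buffer without nutrients or signal, sample repeatedly and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, can be about six hours despite the ASV tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ), so faster-growing cultures should settle sooner. Begin with uninduced exponential cells, because earlier fluorescence can take half a day to clear. Sample through at least six hours and choose an endpoint using both low and high doses. Low doses turn cells on later, so a two-hour reading can understate sensitivity.

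**Locate the useful range.** Some setups saturate at tens of nanomolar, while others are still rising at 1 µM. Run solvent alone and a logarithmic series from about 1 nM to at least 10 µM. Verify a plateau, then concentrate further doses around the observed midpoint.

**Report the response.** Set the ON gate from the solvent control and give intensity as well as percentage ON, since the percentage saturates first. Record growth at every dose, because slower dilution of GFP also brightens cells.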